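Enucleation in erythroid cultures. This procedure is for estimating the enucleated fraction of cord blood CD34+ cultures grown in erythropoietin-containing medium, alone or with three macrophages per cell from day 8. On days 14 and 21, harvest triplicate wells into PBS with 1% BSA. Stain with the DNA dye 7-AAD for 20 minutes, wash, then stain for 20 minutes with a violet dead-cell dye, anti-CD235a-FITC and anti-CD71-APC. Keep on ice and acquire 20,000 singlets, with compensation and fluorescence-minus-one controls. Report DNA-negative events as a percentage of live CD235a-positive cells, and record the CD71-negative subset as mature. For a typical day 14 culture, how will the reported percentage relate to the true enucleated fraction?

I first want to know whether a DNA-negative event here really lacks a nucleus. A few weakly stained erythroblasts slipping under the gate would inflate the result only slightly, so what matters is how well the dye reaches the nuclei of the cells being counted.

These cells are neither fixed nor permeabilised, and 7-AAD is excluded by intact membranes, which is why it works as a viability stain. In 20 minutes, a healthy nucleated erythroblast will take up almost none and will look much like a reticulocyte. The cells that do stain have damaged membranes, so they will also take up the violet dye and be removed by the live gate. I would effectively be selecting cells that exclude one viability dye and asking how many exclude another. The error therefore covers essentially every live nucleated cell. Compensation and fluorescence-minus-one controls cannot correct it, and bright dead cells could even make the stain look successful.

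I wonder whether CD71 rescues the measurement. Its loss does track maturation, so the CD71-negative subset should be enriched for mature cells. However, newly enucleated reticulocytes still carry CD71, so that subset would miss many of the cells I want to count.

I expect the reported figure at day 14 to be close to 100%, with or without macrophages. That greatly overestimates enucleation in a culture that typically still contains many nucleated erythroblasts, often a majority, and it would hide any macrophage effect. I would replace 7-AAD with a membrane-permeant DNA dye such as Hoechst 33342 and move the dead-cell stain out of the violet channel, where the two would overlap. The 7-AAD could take over that job. I would then set the DNA gate using an early, nucleated culture and mature red cells, and check the result against a stained cytospin.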